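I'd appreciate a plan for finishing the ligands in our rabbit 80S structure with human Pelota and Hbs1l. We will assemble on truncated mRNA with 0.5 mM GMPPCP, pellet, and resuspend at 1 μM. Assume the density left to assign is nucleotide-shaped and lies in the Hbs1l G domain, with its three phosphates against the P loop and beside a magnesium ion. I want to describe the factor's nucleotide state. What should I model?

Superpose a related translational GTPase in its GTP-bound form on the Hbs1l G domain, and use its ligand to position GMPPCP. Your buffer and the homologous structures point to the same answer, and you can trust them here.

The concentrated assembly step becomes a concern when compact density lies at the small-subunit latch, between h18, h34 and uS3. There are anecdotal grounds for expecting GMPPCP-like density there even after dilution, and a fit would be treated as a probable reconstitution artifact. Your density is in the GTPase active site, exactly where you intend the analog to bind.

Fit the nucleotide and magnesium, using restraints for GMPPCP rather than GTP. Refine them with the surrounding residues. Check that the guanine sits in its conserved pocket, that the terminal phosphate has density, and that the metal coordination is sensible. Give both nucleotide concentrations in your methods as usual.

You don't need a nucleotide-free dataset for this assignment. Model GMPPCP with magnesium, and describe Hbs1l as trapped with a nonhydrolyzable GTP analog.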